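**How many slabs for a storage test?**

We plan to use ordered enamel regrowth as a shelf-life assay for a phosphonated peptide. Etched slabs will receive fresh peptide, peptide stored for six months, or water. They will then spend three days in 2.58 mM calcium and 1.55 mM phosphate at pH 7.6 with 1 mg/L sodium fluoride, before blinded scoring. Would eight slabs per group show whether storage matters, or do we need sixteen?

**Best answer**

Before counting slabs, notice that every group gets the same intense treatment. An overdriven assay can lose its response altogether, and replication cannot recover it. Some Pseudomonas bacteria show hardly any induced mutation after a heavy ultraviolet dose but plenty after a light one, probably because the heavy dose kills potential mutants.

Your heavy dose is the mineral bath. If it prevents even fresh peptide from producing order, fresh and spoiled material will score alike. You might then approve a dead batch, or reject the peptide entirely.

Buffer this strongly supersaturated can leave disordered mineral on coated and uncoated enamel alike, probably because spontaneous precipitation outpaces templated growth. Your trace fluoride is no guarantee against that. Pilot fresh peptide against water in artificial saliva, changing it daily and sampling at three and six days. By about day six, active peptide should give aligned crystals and much greater hardness than water. Once you see that gap, use the pilot's scatter and the smallest loss of activity you care about to choose your sample size.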